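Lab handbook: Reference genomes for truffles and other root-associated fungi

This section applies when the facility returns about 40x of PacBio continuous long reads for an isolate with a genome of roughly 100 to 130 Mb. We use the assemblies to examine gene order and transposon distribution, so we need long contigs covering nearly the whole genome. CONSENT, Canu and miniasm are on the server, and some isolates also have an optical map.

1. **Always start Canu from the raw subreads, with correction on.** This choice matters most. Sharing one CONSENT file between assemblers saves time, but it can make Canu's NGA50 some ten to thirty times shorter and drop around a third of the genome. Success with that file in miniasm does not predict success in Canu.

2. **Make two miniasm assemblies.** Use corrected reads for one, and use raw reads followed by polishing for the other. Early correction helps some datasets and fragments others. Measure base accuracy as well as contiguity, because unpolished miniasm contigs keep their reads' errors.

3. **Choose using the isolate's full, real data.** A small test genome can mask a bad pairing, and simulated reads can favor Canu where real ones favor miniasm. Our default rests on limited evidence with one external corrector, so this comparison is also our check on it.

4. **Record completeness.** Total length and length in contigs above 50 kb should both approach the genome estimate. A large shortfall exposes a collapse. Add NGA50 and misassemblies where a reference allows.

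5. **Redo any collapsed Canu run that used externally corrected reads.** Return to raw reads first, because relaxing filters is an unproven remedy.

6. **If there is a genome-wide map, use it to label the corrected reads.** Digest their miniasm contigs computationally and align them to the map, retaining low-scoring placements. Single reads have too few cut sites to place. Number the fragments consecutively within each chromosome, and give each read the numbers spanned by its best contig alignment. Leave it unlabeled if that contig is unplaced. Renumber within chromosomes so that unused labels leave no gaps.

7. **Reassemble with Kermit, with label propagation off.** Kermit discards overlaps between reads without shared or adjacent labels, and propagation can lose sequence. Expect a modest gain and verify it against the unguided draft, since support comes from error-free simulated maps.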